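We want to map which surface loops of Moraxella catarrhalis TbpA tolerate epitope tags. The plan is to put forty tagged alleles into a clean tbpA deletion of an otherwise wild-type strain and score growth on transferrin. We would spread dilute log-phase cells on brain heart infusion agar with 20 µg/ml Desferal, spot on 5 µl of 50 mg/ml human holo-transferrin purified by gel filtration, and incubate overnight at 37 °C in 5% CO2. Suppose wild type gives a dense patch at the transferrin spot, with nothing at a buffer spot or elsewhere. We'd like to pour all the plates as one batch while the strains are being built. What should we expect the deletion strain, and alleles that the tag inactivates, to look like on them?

Start with what lands on the agar. Transferrin at 50 mg/ml carries over a millimolar of bound iron, so your drop delivers about six nanomoles. Desferal at 20 µg/ml is roughly 30 micromolar, or a few nanomoles beneath the drop, and some is already occupied by iron from the medium. Locally, then, you add more iron than the chelator can hold.

Could the plates simply be too rich, or the buffer contaminated? The bare background and empty buffer spot rule out both. Free iron in the stock is also unlikely to be substantial after gel filtration. TbpB remains in your deletion, but it only captures transferrin and cannot transport iron, while the lactoferrin receptor recognises a different protein.

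That would seem to predict a blank spot, as in Neisseria, where this kind of feeding test is familiar. But that prediction requires TbpA to be the only route from the drop into the cell. Your organism is Moraxella, and it keeps its other uptake systems, including CopB, an outer membrane transporter associated with efficient iron scavenging.

CopB would not have to strip transferrin directly. A visible patch needs only a small fraction of the iron supplied, and some could come loose during a night on warm agar. Desferal will compete for it, but is present in modest excess at best. Your wild-type result cannot settle that competition, because direct uptake and scavenging would both give growth confined to the transferrin spot.

If scavenging suffices, inactive alleles will grow too, and you would wrongly label their loops as tolerant.

So I expect the deletion to give a visible patch, perhaps thinner than wild type, and inactivated alleles to resemble it. I put that at only somewhat better than even, since it rests on reasoning about iron release, but that is too much risk for a whole batch. Hold off pouring, build the deletion first, and compare it with wild type on a few plates at this and higher Desferal concentrations. Pour the batch only at a concentration that cleanly separates them.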